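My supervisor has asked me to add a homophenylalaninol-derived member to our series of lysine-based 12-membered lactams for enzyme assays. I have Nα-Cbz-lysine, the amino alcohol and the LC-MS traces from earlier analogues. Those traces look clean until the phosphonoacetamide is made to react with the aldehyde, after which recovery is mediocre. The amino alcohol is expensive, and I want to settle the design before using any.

I need a removable amide substituent to favor closure, and 2,4-dimethoxybenzyl (Dmb) fits. Which nitrogen should carry it? The middle one appeals as a hinge, but it is only one carbon from the aldehyde group. Dmb there can kill the reaction, presumably by denying the phosphonate access. I choose the distant ε-nitrogen.

Conveniently, that lets me spend cheap material first. Cbz-lysine gets 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN for a night in methanol at 40 °C. Next comes diethylphosphonoacetyl imidazolide (2 equivalents) with sodium carbonate in dioxane and water. My precious alcohol enters third, through PyAOP/DIPEA coupling.

I will allow 90 minutes for Dess–Martin oxidation (1.2 equivalents, dichloromethane) and work up with thiosulfate and bicarbonate. A syringe pump can then deliver the aldehyde over two hours to zinc triflate, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, for overnight closure near 5 mM at room temperature.

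Since the precedent is narrow, I will risk only a portion until I see the monomer's mass and a roughly 15 Hz alkene coupling.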